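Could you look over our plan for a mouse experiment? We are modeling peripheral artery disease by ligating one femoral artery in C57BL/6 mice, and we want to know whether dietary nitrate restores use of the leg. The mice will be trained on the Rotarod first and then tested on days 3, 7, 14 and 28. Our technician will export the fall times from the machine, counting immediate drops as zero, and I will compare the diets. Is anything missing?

You are missing a record of whether each mouse tried. The timer cannot distinguish a failing leg from a mouse that chooses to drop. If one in five refuses regardless of ability, those zeros erase a fifth of the diet effect and usually add scatter. Excluding all zeros would lose the worst legs.

1. Agree now that an attempt means gripping with the unaffected forepaws and working to stay aboard.
2. Keep the technician blind to diet, and have that judgment entered before each time.
3. Retain every attempt, including genuine failures at 0 s.
4. When a mouse jumps or makes no effort, check its cage-lid grip and look for illness or ischemic pain. Rest it and retry up to twice, then record refusal without a time.
5. Specify in advance that daily means use attempts only. Report refusals by diet and day, and say whether treating them as zeros changes your conclusion, because worse legs may discourage trying.

I cannot predict refusal in this model, and the criterion is unvalidated. Film a pilot, compare two blinded raters, and size the experiment accordingly.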